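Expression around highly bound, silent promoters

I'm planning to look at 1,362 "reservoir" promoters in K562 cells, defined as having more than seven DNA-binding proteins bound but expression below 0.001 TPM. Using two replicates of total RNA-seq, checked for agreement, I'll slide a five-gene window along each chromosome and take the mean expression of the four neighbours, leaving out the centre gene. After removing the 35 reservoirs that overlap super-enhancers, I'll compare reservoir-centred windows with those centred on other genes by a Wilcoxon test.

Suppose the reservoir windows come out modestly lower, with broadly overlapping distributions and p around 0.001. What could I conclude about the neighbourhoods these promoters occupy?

Leaving out the centre gene means that a reservoir's own silence cannot pull down its window, so the comparison really concerns its neighbours. Removing the 35 super-enhancer cases leaves 1,327 reservoirs, enough to detect a small shift.

Could the averaging be deciding the result? A mean of four genes can be dominated by one highly expressed neighbour, and it would dilute an effect confined to the nearest gene. That would matter most if you found nothing and claimed that the neighbourhoods were identical. Here you would have detected a difference despite the smoothing. Both classes are averaged in the same way, so the procedure has no built-in reason to put reservoirs lower, and the rank-based test limits the influence of extreme windows. Adjacent windows share genes, which makes the p-value approximate, so give the two medians and an effect size with it.

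The broad overlap is informative too. If reservoirs generally lay within silent stretches of chromosome, all four neighbours would be low, and their means would pile up near zero. Averaging would not conceal that pattern.

You could conclude that, in K562 cells, reservoir promoters tend to sit among genes with modestly lower average expression than those surrounding other genes. It is a weak association at the five-gene scale: many reservoirs occupy ordinarily active neighbourhoods, so regional silencing is unlikely to be the general explanation for their lack of expression.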